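A dye-leakage test is meant to tell you whether nanoparticles damage membranes. Lipid vesicles usually sit in saline, where citrate-coated gold makes them leak. In low salt, it hardly does. Salt possibly stiffens the membrane or clumps the particles, yet salt alone releases nothing. So an abundant ingredient can change your result while leaving your blank untouched.

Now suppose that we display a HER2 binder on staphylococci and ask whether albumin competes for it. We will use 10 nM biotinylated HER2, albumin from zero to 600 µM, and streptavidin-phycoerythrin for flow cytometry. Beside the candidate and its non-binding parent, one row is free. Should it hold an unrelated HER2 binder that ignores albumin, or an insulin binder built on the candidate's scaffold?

Look at the proportions: up to sixty thousand albumin molecules per target. At such excess, feeble effects add up, and they may show only when the process under study is running. Albumin is our saline, and the insulin binder, like vesicles without gold, gives it nothing to act on.

The vesicles can't tell us the direction. That comes from limited experience with this assay: concentrated albumin can brighten target binders while non-binders stay at background. Nobody has established why. A partly competed candidate could therefore look perfectly level.

We can't swap albumin out as we did salt, since it is our question. So give the row to the unrelated HER2 binder, at every albumin concentration, and take its curve as the no-competition baseline. If both climb together, report retained binding. If it climbs and the candidate lags, suspect competition.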